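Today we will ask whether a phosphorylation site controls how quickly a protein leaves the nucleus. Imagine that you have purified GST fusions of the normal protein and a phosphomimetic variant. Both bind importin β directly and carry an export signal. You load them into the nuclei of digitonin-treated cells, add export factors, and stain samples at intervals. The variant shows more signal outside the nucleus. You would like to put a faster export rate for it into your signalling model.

Signal outside a permeabilized cell's nucleus can come from cargo that never entered it. Protein sticks to cytoplasmic remnants during loading and survives rinsing, so a stickier variant can pass for a faster exporter.

The remedy is to have 0.01% Triton X-100 present during transport. You may expect that to ruin the envelope, but dose matters. At 0.25%, Triton lets antibodies in. At 0.01%, below its critical micelle concentration, nuclei can still exclude them and accumulate cargo. Your fallback is 1% BSA, which blocks slightly less well. That means 10 mg/mL, so don't count on your customary 1 mg/mL.

Begin by washing the permeabilized cells. Add transport buffer with 1 µM each of cargo, importin β1 and NTF2, plus 2 µM Ran, an energy-regenerating system and 0.01% Triton, measured from an intermediate stock. A classical localization signal would also need importin α. Load for 60 minutes at room temperature, which can work without leptomycin B. Wash, and fix a starting sample.

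Give the unfixed samples 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and the same Triton concentration. Fix at successive times. In at least 30 cells per condition, divide nuclear cargo intensity by DNA intensity. Take your model's rates from that decline.

This advice rests on qualitative evidence from a single cargo and cell line, so validate it first. Image Triton, 1% BSA and unblocked samples identically. After the full incubation, stain for PARP with no permeabilization step, including a 0.25% Triton positive control. Pick the cleanest condition whose nuclei remain unstained. Antibodies only probe around 150 kDa, so try a cargo-sized dextran too. Confirm that loading needs receptors and energy, and that cargo stays inside without export factors. If it escapes, lower the Triton or switch to BSA. Recheck whenever you change cells or labels, or incubate warmer or longer.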